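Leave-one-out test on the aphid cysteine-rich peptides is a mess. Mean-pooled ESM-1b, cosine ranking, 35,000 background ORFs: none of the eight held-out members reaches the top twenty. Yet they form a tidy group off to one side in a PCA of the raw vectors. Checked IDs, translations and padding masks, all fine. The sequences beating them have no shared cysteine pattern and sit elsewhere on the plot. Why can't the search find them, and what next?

Most likely, cosine is the problem. With mean-pooled ESM-1b, it can bury short relatives in a large background, possibly because it ignores vector length, which your PCA retains. Changing metric doesn't help every family, so let your leave-one-out test decide.

1. Rerank all 35,000 by Manhattan or Euclidean distance on the raw vectors. Don't normalise to unit length, which makes Euclidean reproduce the cosine ranking.

2. If ranks stay poor, subtract the background mean from queries and candidates, as PCA does, and retry cosine. If needed, also divide each dimension by its background standard deviation.

3. If that fails, try Euclidean distance in the plotted components, then in 10 to 50. Worsening ranks suggest that other variation swamps the family signal. Also confirm that the plot includes the whole background and isn't just separating by length.

4. Query with the centroid of the seven training members, or fit a regularised logistic regression within each fold.

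Compare full ranks, since the top twenty of 35,000 is demanding. Fall back on cysteine spacing plus a profile HMM.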